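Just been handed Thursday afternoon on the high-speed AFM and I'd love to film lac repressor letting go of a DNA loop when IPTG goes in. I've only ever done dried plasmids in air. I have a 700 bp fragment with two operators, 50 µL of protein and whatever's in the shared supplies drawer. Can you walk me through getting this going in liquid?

Form the loops in a tube, put them on bare mica with magnesium, and add IPTG once you have a stable movie. The hard part is holding the DNA loosely enough for it to open. Before Thursday, check for short cantilevers (about 0.1 N/m), mounted mica and someone to help with alignment. Confirm that your repressor is the tetramer, since dimeric versions cannot loop.

For binding, mix about 5 nM DNA with 5 to 10 nM tetramer in 10 µL of 10 mM HEPES or Tris, pH 7.5, and 50 mM KCl, and leave it for 15 minutes. Avoid a large protein excess, which puts a separate repressor on each operator. For imaging, use the same buffer with 10 mM MgCl2 and only 10 mM KCl.

Spend the first hour on DNA alone. Put 2 µL at 1 to 2 nM in imaging buffer on freshly cleaved mica, wait five minutes and rinse without ever drying it. Use tapping mode with a free amplitude around 2 nm and a setpoint near 90%. Survey 1 µm for strands about 240 nm long, then scan 300 nm at one or two frames per second. If the DNA will not stay down, omit the KCl, then try 1 mM NiCl2. If it is motionless, add KCl.

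Next, dilute the complexes about fourfold and deposit them immediately. Look for a bright particle closing a loop that matches your operator spacing. Record for a minute, inject buffer as a control, then gently add IPTG in imaging buffer to 1 mM final, using about a twentieth of the bath volume. Keep several loops in view, because each IPTG addition uses up that sample.

IPTG weakens operator binding, but mica can keep the repressor in place. If nothing opens, add IPTG in the tube and count loops against an untreated sample. Fewer loops points to surface trapping, and that comparison also works dried if the liquid imaging proves difficult.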